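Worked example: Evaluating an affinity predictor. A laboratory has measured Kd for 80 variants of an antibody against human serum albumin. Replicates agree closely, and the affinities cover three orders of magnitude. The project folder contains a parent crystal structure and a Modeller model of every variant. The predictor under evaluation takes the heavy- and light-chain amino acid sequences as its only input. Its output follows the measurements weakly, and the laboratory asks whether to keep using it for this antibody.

Before interpreting a weak benchmark, trace what went into the prediction. When a score reads modeled coordinates, its performance depends partly on the program that built them. A useful score can then look poor even after minimization and averaging, and the variants should be rebuilt with another program, such as Rosetta, before the score is dismissed.

This predictor reads only sequences. The Modeller files never enter the calculation, and replacing them would leave every prediction unchanged. The ordinary evaluation is therefore the right one.

Convert each affinity to a binding free energy using ΔG = RT ln Kd, with Kd in molar units. Plot the predictions against these values, check which direction is meant to indicate tighter binding, and calculate the correlation. Resample the 80 variants with replacement a few thousand times, and take the middle 95% of the resulting correlations as an interval.

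Because the replicates agree and the affinity range is wide, assay noise is an unlikely explanation for the weak agreement. If even the upper end of the interval is too low to be useful, the laboratory should stop using this predictor for this antibody.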